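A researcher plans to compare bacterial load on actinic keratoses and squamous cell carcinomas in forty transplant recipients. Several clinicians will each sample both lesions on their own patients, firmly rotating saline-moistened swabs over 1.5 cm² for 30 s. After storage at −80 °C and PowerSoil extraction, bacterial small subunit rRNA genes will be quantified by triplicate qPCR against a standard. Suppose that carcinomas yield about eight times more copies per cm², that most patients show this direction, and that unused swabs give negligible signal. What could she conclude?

I picture a bacterium on each lesion as the swab arrives. On a keratosis it sits on or between dry, adherent scales, while on a carcinoma it may sit in moist crust or exudate and lift off more readily. Could that alone produce the result? The swab would have to recover about eight times more efficiently from carcinomas. Thirty seconds of firm, wet rubbing should loosen surface organisms from both, so I would expect a smaller difference, although cells deep in keratin will be missed. A heavy-handed clinician samples both lesions in a patient, so that effect largely cancels.

Next the bacterium waits on the swab and is frozen. It has little time to multiply during ordinary handling, and an eightfold gain would need three extra doublings on carcinoma swabs alone. Freezing may kill it, but its DNA remains to be counted after bead beating. The measurement therefore preserves what was collected, including any cells already dead on the skin, and the clean unused swabs rule out meaningful background.

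Finally, my bacterium is counted once for every rRNA gene it carries. A staphylococcus has about five or six copies and Cutibacterium about three, so a shift towards staphylococci could raise the signal roughly twofold without adding cells. That could trim the ratio in terms of cell numbers, but it is unlikely to erase an eightfold difference.

I think she can conclude that, in these transplant recipients, carcinomas carry a substantially higher swab-recoverable bacterial load than actinic keratoses, about eightfold in gene copies per cm² and in the same direction in most patients. The ratio of living cells need not be exactly eight, and the comparison does not tell her whether bacteria promote the cancer or simply thrive on its surface.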